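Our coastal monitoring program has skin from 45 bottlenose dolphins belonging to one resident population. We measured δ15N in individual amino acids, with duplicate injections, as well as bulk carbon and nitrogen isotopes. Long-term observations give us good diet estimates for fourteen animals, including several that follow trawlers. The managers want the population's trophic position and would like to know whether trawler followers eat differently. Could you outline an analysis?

A quick pass through the standard glutamic acid–phenylalanine equation would probably tell the managers that these dolphins feed lower than they do. In cetaceans, that pair tends to separate by less than the assumed 7.6‰ per level.

Proline offers plausible estimates for Norwegian killer whale skin. However, support comes from a few wild populations, findings vary by laboratory, and some species come out too high or too low. Step 2 therefore decides whether you can use it.

1. **Screen the peaks.** Find the size below which duplicates drift apart, and remove those values.
2. **Validate on the fourteen.** Work out TP = 1 + (Pro − Phe − 3.1)/4.5 and compare it with one plus the diet-weighted mean prey TP. Equal shares of prey at 2.8 and 3.4, for instance, predict 4.1. If agreement is poor, set the isotope TPs aside.
3. **Extend to the rest.** Keep a single enrichment factor throughout. Repeat with 5.5‰ to see whether conclusions change, bearing in mind that it was fitted afterward to fish-eating killer whales.
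4. **State the uncertainty.** Use SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where the s terms are analytical standard deviations. This comes to around 1.5 levels. Your animals share much of that error, so compare them with each other, but not with other populations or tissues.
5. **Examine the baseline.** High phenylalanine need not mean different feeding grounds. Regress phenylalanine plus lysine on bulk δ13C and δ15N. Tight relationships point to baseline differences, and loose ones in co-occurring dolphins point toward trophic enrichment.
6. **Treat the trawler question separately.** TP may miss a modest shift, and threonine is an unreliable substitute. Cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine with Euclidean distance and complete linkage. Name the clusters only if your documented dolphins sort by diet, and tell the managers that the assignments are tentative and cover just the past few months.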